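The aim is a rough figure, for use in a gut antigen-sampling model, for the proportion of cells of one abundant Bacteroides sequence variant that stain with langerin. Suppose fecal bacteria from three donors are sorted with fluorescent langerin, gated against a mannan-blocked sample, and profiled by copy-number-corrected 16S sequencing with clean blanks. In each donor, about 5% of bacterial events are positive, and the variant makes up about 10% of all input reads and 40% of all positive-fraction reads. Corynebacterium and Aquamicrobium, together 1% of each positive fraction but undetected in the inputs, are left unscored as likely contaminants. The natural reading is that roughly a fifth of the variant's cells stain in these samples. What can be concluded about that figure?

The proportion of the variant that stains equals the positive share of all bacteria, multiplied by the variant's share of the positives, divided by its share of the input. The stated values give 0.05 × 0.40 / 0.10 = 0.20. This holds to the extent that sorted events and sequence reads both represent cells.

At staining, a cell could enter the positive gate through autofluorescence or nonspecific adhesion, but gating against the mannan-blocked sample accounts for that background. At sorting, unstained cells could travel with stained ones. Random passengers would be only about 10% variant, so they would dilute the fourfold enrichment and could not create it. Even if they made up a fifth of the collected cells, correction would move the estimate only to about 24%.

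The cells then become DNA and reads. Copy number has been corrected, and the variant's own extraction and amplification efficiency appears in both numerator and denominator, so it largely cancels. Differences in average recovery between the two communities do not cancel, but a 25% difference either way would give about 15% to 25%. That limits precision without defeating a rough estimate.

Foreign DNA could also enter the smaller, sorted sample, although the clean blanks argue against a substantial contribution. Corynebacterium and Aquamicrobium are not proved to be contaminants by their absence from the inputs, since 1% of a 5% fraction is only 0.05% of the original population, which could escape detection. They might be rare, genuine binders. Their status hardly affects this calculation, however, because including or removing 1% of positive reads shifts the estimate by about 0.2 percentage points. For them to conceal enough cells to halve it, their DNA would have to be under-recovered roughly a hundredfold.

The natural reading therefore stands. Roughly a fifth of the variant's cells stain with langerin in these three fecal samples, and about 0.2 is a reasonable figure to use in the model.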